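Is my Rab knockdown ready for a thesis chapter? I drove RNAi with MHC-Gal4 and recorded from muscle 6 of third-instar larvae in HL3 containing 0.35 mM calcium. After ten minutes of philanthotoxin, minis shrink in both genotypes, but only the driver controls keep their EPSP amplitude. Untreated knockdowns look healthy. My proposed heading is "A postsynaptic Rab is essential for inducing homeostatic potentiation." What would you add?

I would add recordings at 1.5 mM calcium, because your entire phenotype could vanish there. Healthy baselines and a muscle driver don't exclude normal induction followed by failed expression in low calcium.

Run all four groups (driver control and knockdown, with and without toxin) at your existing magnesium concentration. Switch to two-electrode voltage clamp, as big EPSPs add nonlinearly. Take mean EPSC divided by mean mEPSC as quantal content, and judge each treated group against its own untreated genotype. Minis at half size need twice the quanta. Look at untreated release afresh, too.

Should the knockdown compensate, find the changeover using 0.5, 0.7 and 1.0 mM. Next, give toxin at 0.3 mM and record straight after moving to 1.5 mM, since induction needs only seconds to minutes. Complete compensation, ideally backed by recovery in a GluRIIA background, makes your heading "Loss of a Rab makes expression calcium-sensitive."

Such recovery is documented for just one pathway, and other mutants fail regardless of calcium. If yours does while controls compensate, "required" holds over that range, but "inducing" remains unproven.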